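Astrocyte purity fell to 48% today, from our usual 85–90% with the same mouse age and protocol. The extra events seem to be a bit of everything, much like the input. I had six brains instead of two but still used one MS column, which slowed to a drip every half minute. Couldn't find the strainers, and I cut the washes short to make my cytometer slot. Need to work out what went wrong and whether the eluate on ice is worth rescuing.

You almost certainly overloaded and partly clogged the column, and the short washes left unlabelled cells behind. An MS column takes about 10 million labelled cells, and fewer in practice with sticky, unstrained brain suspension. Contaminants that resemble the input fit physical trapping.

The eluate is worth rescuing if it's only a few hours old and viability is above roughly 80%:

- Borrow a 70 µm strainer or use a filter-cap FACS tube, pre-wet it, and filter the cells in cold PBS with 0.5% BSA.
- Count, then load a fresh, equilibrated LS column, or split across two or three MS columns. The beads are still attached, so you needn't relabel.
- Wash three times with 3 ml for LS or 500 µl for MS, letting the reservoir empty each time, then elute off the magnet.
- Recheck purity and viability, keeping the flow-through until you have the result.

A return to about 85% confirms trapping. If purity stays low despite good flow, sort by FACS or start again. I'd repeat the prep anyway for sensitive expression comparisons, because these cells have had extra handling.

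Next time, use one MS column per two brains, scale the beads and debris removal to match, and strain just before loading.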